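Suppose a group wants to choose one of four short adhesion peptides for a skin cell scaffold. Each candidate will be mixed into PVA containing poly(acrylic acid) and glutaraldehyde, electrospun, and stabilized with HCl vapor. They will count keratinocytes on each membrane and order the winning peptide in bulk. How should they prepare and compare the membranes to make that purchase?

Start with what produces a count. The cells on a membrane include those held by peptide, those held by the polymer surface, and those that have merely settled. Only the first group should decide the purchase.

That group depends on how much peptide remains. Curing makes the fibers water-stable, yet blended peptide leaches over a day in water, leaving cells to clump or detach on intact-looking fibers. A ranking after a water soak therefore mixes peptide activity with peptide loss. Retention has to come first, and a higher loading is no substitute. Soaking in NaOH retains the peptide, by a mechanism that is unknown. This gives the preparation:

1. Stir 100 µg/mL peptide into 10% w/v PVA and 0.2% w/v poly(acrylic acid) for 12 hours at 85 °C.
2. Cool to 25 °C, add glutaraldehyde to 2%, and spin.
3. Heat for 40 seconds at 60 °C and cure for 2 minutes in HCl vapor.
4. Before any other soak, immerse in 1 M NaOH for 12 hours at room temperature.
5. Wash with culture medium until its pH remains normal.

Next, remove the cells that have merely settled. A few hours after seeding, shake at 50 rpm for 10 minutes and measure those still attached.

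Finally, account for the surface. Include plain membranes, and give every membrane type a counterpart soaked in water for 12 hours and washed to the same pH. For each candidate, calculate:

Gain = (peptide with NaOH − peptide with water) − (plain with NaOH − plain with water).

A clearly positive value shows that the treatment helps through the peptide, whereas equal gains in both brackets point to a surface effect. The benefit holds for several short peptides, including RGD, but an alkali-sensitive candidate needs its own check. Among candidates that pass, buy the one that holds the most cells above NaOH-treated plain PVA.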